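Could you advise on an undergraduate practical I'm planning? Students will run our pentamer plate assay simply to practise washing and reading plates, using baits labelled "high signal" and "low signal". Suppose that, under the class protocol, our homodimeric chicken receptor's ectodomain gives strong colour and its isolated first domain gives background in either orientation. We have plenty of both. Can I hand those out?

Your labels describe only the signal in this same assay, so both proteins suit the job. Plate-negative domains of homodimers call for surface plasmon resonance when you are locating a binding site, since they can still bind well on a chip. Your class is drawing no such conclusion.

Aliquot the ectodomain as "high signal" and the first domain as "low signal", at the dilutions in the class protocol. Give every bench the same prey batch, and have the students capture, incubate, wash and read as usual.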